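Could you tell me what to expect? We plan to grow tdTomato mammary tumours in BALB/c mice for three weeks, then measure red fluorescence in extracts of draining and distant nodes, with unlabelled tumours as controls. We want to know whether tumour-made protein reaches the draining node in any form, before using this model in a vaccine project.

You are reading a durable label far from where it was made, which misleads whenever it is taken to prove that its maker is present. In single-cell secretion assays, for instance, drifting antibody makes non-secreting cells look active. In nodes, tdTomato gathers on CD45-negative follicular dendritic cells even without metastasis, so metastasis scoring needs CD21/35 and IgD staining and size-matched tumours.

Your question, however, is whether the protein arrives at all. Only the tumour cells make it, so tdTomato held on those networks is a true positive for you. Expect draining nodes to read above the controls, and probably above distant nodes. Measure the extracts as planned, subtract the unlabelled background, and report the result as tumour-derived protein.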